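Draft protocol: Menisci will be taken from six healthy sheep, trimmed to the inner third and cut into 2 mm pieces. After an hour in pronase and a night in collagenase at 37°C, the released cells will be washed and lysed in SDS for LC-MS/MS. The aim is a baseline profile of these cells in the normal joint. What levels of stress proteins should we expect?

Comments: The cells are alive throughout a lengthy extraction from their tissue. Cells sense this kind of upheaval and mount defences, so even healthy material can arrive at the instrument looking distressed. When muscle is digested for its stem cells, stress signalling is under way within forty minutes, and chilling afterwards is too late.

In articular cartilage, overnight digestion sharply raises HMOX1. Inner meniscus cells resemble chondrocytes, so I suspect that your baseline would overstate stress too, although this tissue needs its own pilot. Faster digestion with translation blocked would still allow protein breakdown. As the cells needn't survive, try fixing them before release, which in cartilage still gives about 7,000 quantifiable proteins.

1. Divide fresh fragments from several sheep into paired halves.
2. Fix one half at once in 0.1% paraformaldehyde for 2 hours at 4°C, and wash in PBS.
3. Digest both halves, then give the unfixed half's cells the same fixation.
4. Compare cell yield, protein coverage and HMOX1, which should be lower in the half fixed first if the suspicion is right.
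5. If it is, and recovery is adequate, fix all the study's tissue before digestion.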